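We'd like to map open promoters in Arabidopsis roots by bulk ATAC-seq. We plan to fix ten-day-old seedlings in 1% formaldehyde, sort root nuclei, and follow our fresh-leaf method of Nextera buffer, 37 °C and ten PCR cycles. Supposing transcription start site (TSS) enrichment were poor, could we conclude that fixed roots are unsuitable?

You would be judging new material on one recipe developed for something else. Failure then can't separate incapable material from material that needs other conditions. Some eggplant lines yield only shapeless callus from anthers on the standard medium, yet make embryos on another, for reasons unknown.

Your fixed nuclei could be similarly underrated at 37 °C, and you might abandon usable roots.

So no, not yet. Fixed human lymphoblastoid nuclei gain about 50% in TSS enrichment at 55 °C, whereas native ones lose some. Whether plants follow is open. Divide a fixed preparation between 37 °C and 55 °C for 30 minutes, then compare enrichment, organellar reads and reads in pooled peaks. In the human cells, heat costs extra mitochondrial reads and a little enhancer coverage. If it sharpens your promoters at a tolerable cost, adopt 55 °C for every sample.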